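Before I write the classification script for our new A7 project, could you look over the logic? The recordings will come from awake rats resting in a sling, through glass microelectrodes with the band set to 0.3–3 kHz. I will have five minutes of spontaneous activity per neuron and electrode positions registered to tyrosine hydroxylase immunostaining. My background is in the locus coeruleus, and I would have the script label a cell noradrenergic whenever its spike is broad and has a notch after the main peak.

That script would report far too few noradrenergic cells and put most of the real candidates in your comparison group. In rat A7, most putative noradrenergic neurons have no notch. Removing that condition alone would still leave mixed groups, because their spike durations overlap those of ordinary cells. The difference to capture is that an ordinary trough keeps pace with the length of the first phase, while theirs arrives disproportionately late.

Have the script build one mean waveform per neuron from identically filtered spikes, flipping it where necessary so the main peak is positive. It should find the onset by a fixed rule, then the point where the falling peak crosses baseline, and then the trough that follows. Compute:

ratio = (trough time − onset time) / (crossing time − onset time)

Look at the ordinary cells first. They should cluster around 1.5, and if they don't, inspect your landmark detection and filter settings.

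Next, tag a reference set using no waveform information. These are cells surrounded by immunostained neurons that fire steadily about once a second while the rat is awake. Show them on two histograms, one of the ratio and one of onset-to-trough duration. Go with the ratio if the tagged cells stand apart more clearly there. Duration is fine if it separates them just as well. Should both fail, base the labels on position and firing.

For the ratio, start from a threshold of about 1.7, but regard it as a working value and move it to the gap in your data. Do that before examining any effect you hope to report, and leave the distribution undivided if it has no gap.

A high ratio only nominates a cell, since some other neurons have one too. For any cell whose identity you must prove, fill it with tracer and trust its own stain. Otherwise, have the script output "putative noradrenergic" for a high ratio plus a site among stained neurons, record slow, steady firing as support, and delete the notch condition.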